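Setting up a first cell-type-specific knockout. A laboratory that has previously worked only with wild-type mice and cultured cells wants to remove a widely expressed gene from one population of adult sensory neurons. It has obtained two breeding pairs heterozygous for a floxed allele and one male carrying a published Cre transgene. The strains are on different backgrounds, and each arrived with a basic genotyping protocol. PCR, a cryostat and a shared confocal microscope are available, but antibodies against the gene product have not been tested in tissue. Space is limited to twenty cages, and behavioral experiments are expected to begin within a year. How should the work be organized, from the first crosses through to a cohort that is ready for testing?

Aim for Cre-positive flox/flox mice and flox/flox littermates in three generations, about nine months. First check where and when the driver acts. If it is active during development, adult deletion needs a CreER line or viral Cre.

Confirm the genotyping and add a PCR for the deleted allele. Cross the Cre male to both heterozygous females immediately, since he is your only carrier, then return them to their partners to produce homozygotes. Around month three, cross Cre-positive flox/+ offspring to flox/+ or, once available, flox/flox mates. Also cross Cre to a reporter such as Ai14.

Around month six, validate the first knockouts in ganglion sections using in situ hybridization against the floxed exon plus a population marker. This tissue can also test your antibodies. Check ear DNA for germline deletion every generation.

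Then breed Cre-positive flox/flox to flox/flox, so half the pups are knockouts. Six litters should give roughly 12 to 15 per genotype with some spare, ready at eight to ten weeks old. Allow six cages for breeding, ten for the cohort and four for stock and validation.

Full backcrossing will not fit, so littermate controls are essential, along with some Cre-only animals. Pilot the behavioral assays on surplus mice to refine group sizes, then test both sexes blind.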